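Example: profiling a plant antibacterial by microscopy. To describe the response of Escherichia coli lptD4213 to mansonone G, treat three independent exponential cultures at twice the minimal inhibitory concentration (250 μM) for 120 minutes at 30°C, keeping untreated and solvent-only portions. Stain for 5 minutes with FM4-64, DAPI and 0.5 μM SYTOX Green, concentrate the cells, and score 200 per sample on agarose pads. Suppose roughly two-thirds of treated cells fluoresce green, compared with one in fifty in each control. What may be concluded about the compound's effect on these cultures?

Let's start with what makes a cell green. SYTOX Green has to reach DNA, which means crossing both the outer membrane and the cytoplasmic membrane. We have roughly 130 positive cells per 200 after treatment, against about four in each control, so the solvent and ordinary handling explain very little.

We might worry that lptD4213 already has a defective envelope. Its defect is in the outer membrane, however, and a healthy cytoplasmic membrane still excludes the dye. For the mutation alone to explain our result, it would have to make most cells leaky, and our controls carry the same mutation with only 2% staining. It may well help the compound get in, which limits extrapolation to wild-type cells, but our question concerns these cultures.

Could we be seeing the compound itself? Mansonone G is coloured, but quinones generally fluoresce weakly, and it would need to rival bright, DNA-bound SYTOX. That is unlikely, and we can check in the existing images that the green signal follows the DAPI-stained nucleoids.

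Then we have the timing. Two hours at twice the inhibitory concentration is long enough for direct membrane damage, but also for another injury to end in membrane failure. Either route gives real permeabilization, so this matters only if we try to name the primary target.

We can therefore conclude that mansonone G, under these conditions, compromises cytoplasmic membrane integrity in about two-thirds of the recovered lptD4213 cells, roughly thirty times the control frequency. That is a sound description of the response. Claiming that the membrane is the first target would take an early time course, and turning the green fraction into a killed fraction would take viable counts.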